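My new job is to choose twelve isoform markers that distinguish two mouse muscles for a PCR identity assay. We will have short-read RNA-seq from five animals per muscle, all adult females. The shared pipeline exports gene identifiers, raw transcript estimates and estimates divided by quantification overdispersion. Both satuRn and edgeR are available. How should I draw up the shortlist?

Only the top of a ranking will matter, and I have two versions of the input. It is tempting to assume that the corrected version is always better, but a correction is useful only relative to a model.

Feeding satuRn the divided table could put false markers among my twelve and waste primers. Unequal divisors change both transcript shares and gene totals, which is a plausible reason, still untested. At five animals, it would probably call few significant anyway.

So divided counts go to diffSplice, in edgeR 4.6 or later, which tends to be stronger here and to control false discoveries. After filtering, normalising and glmQLFit, I will rank by topSplice's transcript t-tests. If satuRn gives a second opinion, it gets raw estimates. Reports conflict between labs, so I will check the leading candidates by junction-specific PCR in fresh animals.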